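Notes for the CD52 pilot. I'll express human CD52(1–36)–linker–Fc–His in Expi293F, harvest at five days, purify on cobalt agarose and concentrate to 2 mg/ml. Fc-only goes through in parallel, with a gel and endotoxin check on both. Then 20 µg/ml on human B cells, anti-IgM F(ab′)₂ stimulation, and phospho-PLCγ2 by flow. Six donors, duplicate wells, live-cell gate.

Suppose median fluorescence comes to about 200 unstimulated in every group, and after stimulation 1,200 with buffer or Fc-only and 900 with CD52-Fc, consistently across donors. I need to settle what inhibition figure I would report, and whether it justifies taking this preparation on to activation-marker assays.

If this preparation later proved misleading despite clean controls, the cause would have to be something that differs between CD52-Fc and Fc-only but escapes both the gel and the endotoxin test. One candidate is carryover from purification, since concentrating a protein does not remove imidazole or leached cobalt. However, going from 2 mg/ml to 20 µg/ml is a hundredfold dilution. Even without buffer exchange, a typical 150 mM imidazole eluate would contribute only about 1.5 mM. Fc-only should carry much the same amount and matches buffer at 1,200, so carryover is an unlikely explanation.

Another candidate is the CD52 portion itself. Residues 1–36 cover the signal peptide and the twelve-residue mature peptide, omitting the GPI attachment signal, which suits a secreted fusion. Its activity is thought to depend on sialylated glycans, which a gel cannot establish and which may vary between Expi293F harvests. Poor sialylation would be expected to weaken inhibition, though, so it could explain a disappointing later batch but would hardly create the effect seen here.

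The last place for an error is the calculation. Comparing 900 directly with 1,200 gives 25%, but both include 200 units of background and basal signal. That baseline is the same in every group, so it can be subtracted cleanly. The induced response is 1,000 with either control and 700 with CD52-Fc.

The figure to report is about 30% inhibition of the anti-IgM-induced phospho-PLCγ2 signal at 20 µg/ml, relative to Fc-only, calculated within each donor and summarised across all six. This consistent, partial inhibition justifies taking the same preparation on to activation-marker assays such as CD69 and CD86, with Fc-only alongside. Those assays will show whether the reduction in early signalling carries through to activation.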